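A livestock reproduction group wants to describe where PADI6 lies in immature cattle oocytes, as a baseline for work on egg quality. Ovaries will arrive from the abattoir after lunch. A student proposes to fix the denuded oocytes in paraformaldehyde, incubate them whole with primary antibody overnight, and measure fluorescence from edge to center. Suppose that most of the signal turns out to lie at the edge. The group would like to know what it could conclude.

Question 1. Would a bright edge establish that bovine PADI6 is cortical?

No. In paraformaldehyde-fixed whole mouse oocytes, overnight primary gives PADI6 a false ring, whereas a prompt one-hour incubation labels the whole cytoplasm. Merely waiting a night in buffer before staining can also create the ring. The effect is known in CD1 mice, and results are not uniform between labs, so for cattle it is a reason to test the schedule before believing the picture.

Question 2. How should the student test it?

The essential thing is to use one fixed batch, so that differences between deliveries cannot explain the outcome. Fix fresh oocytes for 30 minutes in 4% paraformaldehyde, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. Wash three times, for five minutes each, in PBS plus 1% BSA and 0.5% normal goat serum.

Then make three groups. The first goes directly into primary for one hour at room temperature. The second gets the same hour after a night in buffer. The third spends the night in primary. As each group leaves the primary, wash it, give it an hour in secondary at room temperature, wash again, and mount. The first group must therefore be finished on delivery day. Keep the microscope settings identical for all three.

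Question 3. How should the outcome guide the baseline?

If no group has a ring, either schedule is acceptable. If even the first group has one, the student needs cryosections or paraffin sections, which open the interior to antibody, although their different processing can also influence the pattern. A ring that appears only after an overnight step should be attributed to handling. The group should therefore plan its baseline around same-day staining and call the protein cortical only when sections agree.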